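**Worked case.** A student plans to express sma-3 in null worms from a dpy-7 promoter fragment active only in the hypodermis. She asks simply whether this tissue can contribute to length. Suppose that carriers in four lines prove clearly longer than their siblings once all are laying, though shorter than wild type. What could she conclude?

Earlier maturity is an unlikely explanation, since both groups will have reached egg laying.

A promoter taken from an unrelated gene may deliver too little protein at the critical time, making a tissue seem less capable than it is. Collagen promoters can miss Smad rescue altogether, perhaps because they track the molts. This varies by laboratory, so a negative result would need checking with elt-3, the better first choice, and in combination with pharyngeal drivers.

Here, however, the result is positive and the question is yes or no. A shortfall in supply could shrink the gain, but could not create it. She needs no further driver to conclude that hypodermal SMA-3 can contribute to body length.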